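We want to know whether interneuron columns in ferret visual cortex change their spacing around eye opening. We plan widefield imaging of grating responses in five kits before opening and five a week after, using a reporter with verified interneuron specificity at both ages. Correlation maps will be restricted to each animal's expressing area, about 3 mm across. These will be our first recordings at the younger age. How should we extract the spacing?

Contamination by excitatory cells would be most people's question, and your verified reporter answers it. My concern is that you want the size of a repeat in material where nothing is yet known to repeat. A best-fit procedure supplies a size regardless, and may take it from the shape of the sampled area.

If the younger kits respond with widespread activity, each map will be a plateau ending where your mask ends. A wavelet search over 0.5–1 mm can assign that about 0.9 mm, probably by fitting its edges. Since real spacing is near 0.8 mm, you could conclude that columns tighten with experience.

Wavelets are still suitable, but a plausible, reproducible value doesn't show that columns exist. Filter broadly, passing 0.05–3.2 mm, and look for repeating patches. Fit Morlet wavelets with k = 7, 24 orientations and 0.005 mm steps, averaging within animals. Then put a uniform map through each kit's own mask and the same fit. Test real against uniform values, paired within each age. Compare ages only if both show patches and depart from their controls; otherwise, say that spacing could not be established in the group that fails.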